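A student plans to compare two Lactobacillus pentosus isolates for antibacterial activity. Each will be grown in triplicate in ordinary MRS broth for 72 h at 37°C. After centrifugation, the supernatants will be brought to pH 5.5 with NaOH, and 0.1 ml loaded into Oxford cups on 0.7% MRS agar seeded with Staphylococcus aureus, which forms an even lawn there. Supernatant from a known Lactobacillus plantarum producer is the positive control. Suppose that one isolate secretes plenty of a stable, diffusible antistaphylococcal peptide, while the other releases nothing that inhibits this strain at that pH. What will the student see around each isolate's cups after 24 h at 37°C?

A clear zone forms wherever something diffusing from the cup reaches an inhibitory concentration before the lawn grows. It does not identify that substance, so the question is whether spent broth without any peptide could also clear the lawn.

The first candidate is the medium itself. MRS contains acetate, citrate and Tween 80, which can affect some bacteria. However, the plate is also made of MRS, and this S. aureus forms an even lawn on it. Adding 0.1 ml of broth brings in these ingredients at about the concentrations the cells already tolerate. They would have to be substantially enriched to create a zone, and nothing in the procedure concentrates them.

The second candidate is fermentation acid. After 72 h, lactate could be roughly 150 to 200 mM, and untreated supernatant near pH 4 could well inhibit. At pH 5.5, however, only about 2% of lactate, with its pKa near 3.9, remains in the membrane-permeant acid form. That is a few millimolar, which falls further on diffusion into buffered agar. The second isolate is also stipulated to release nothing inhibitory at this pH, which excludes an effective amount of acid or peroxide. Nor should the adjustment hide the peptide, since mildly acidic conditions generally suit such peptides and this one is stable, plentiful and diffusible.

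After 24 h, the student should therefore see clear inhibition zones around the producer's cups in all three replicates, as around the L. plantarum control. Around the other isolate's cups, the lawn should grow up to the edge with no true zone, although the cup may leave a footprint. The comparison will correctly distinguish the isolates. With unknown isolates, loss of the zone after protease treatment would be the further evidence needed to attribute it to a peptide.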